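A fungal geneticist would naturally assume that a strain with a switchable gene is normal until the gene is switched off. But it can already be partly defective despite growing well, possibly through lost native regulation. Comparing on with off then captures only part of the gene's role.

A pharmacologist might equally assume that injected vancomycin spares a rat's gut bacteria. Yet repeated intraperitoneal doses lower microbial metabolites much as oral ones do, perhaps because drug arrives in bile. In each case, the reference has already travelled partway towards the treated state.

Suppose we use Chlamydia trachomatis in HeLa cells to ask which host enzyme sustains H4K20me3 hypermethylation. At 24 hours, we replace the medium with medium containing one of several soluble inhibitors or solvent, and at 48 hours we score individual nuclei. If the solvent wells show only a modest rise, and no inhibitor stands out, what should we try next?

Before raising doses, ask what was done to the reference. Anything that moves it towards the expected result narrows the gap we measure. Our solvent wells, like the unrepressed fungus, are called untreated although they have been altered: they were fed. We might dismiss the right enzyme for want of signal.

The direction has to be learned by experiment, and here it is known. A medium change at 24 hours partly lowers hypermethylation at 48, possibly by resupplying iron and α-ketoglutarate to demethylases.

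So repeat the experiment, mixing each stock into about 100 µL drawn from its well and returning it. Add untouched and fresh-medium-only wells, and mock-infect a matching set. Confirm the phenotype in untouched infected wells, check that solvent wells retain it, and then rank the inhibitors.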